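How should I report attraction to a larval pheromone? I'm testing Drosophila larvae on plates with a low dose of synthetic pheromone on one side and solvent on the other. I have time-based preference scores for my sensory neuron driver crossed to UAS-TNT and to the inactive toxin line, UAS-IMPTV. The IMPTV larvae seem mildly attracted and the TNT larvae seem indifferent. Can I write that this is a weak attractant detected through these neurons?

You can't call it weak yet. Even inactive toxin can reduce attraction, placing larvae somewhere between non-expressing and silenced animals. Your mild response may underestimate the normal one.

Repeat both crosses alongside background-matched larvae carrying UAS-TNT and your driver's empty landing site. These express neither toxin, so their score is your normal attraction. Using plates as replicates, get Tukey intervals for the three pairwise differences. If IMPTV sits in the middle, silencing contributes, but some of the deficit may be nonspecific. If you can't repeat it, report "attraction in IMPTV-expressing larvae" and add that normal attraction could be higher.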